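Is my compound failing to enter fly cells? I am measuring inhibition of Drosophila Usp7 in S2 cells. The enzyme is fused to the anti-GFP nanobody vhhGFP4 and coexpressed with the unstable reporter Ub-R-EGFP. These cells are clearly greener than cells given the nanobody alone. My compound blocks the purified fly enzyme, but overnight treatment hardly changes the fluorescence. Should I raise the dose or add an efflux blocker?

Most people treat signal above the nanobody-only control as catalysis, but that control underestimates background. A tightly tethered deubiquitinase can stabilize the reporter almost fully even when dead, hiding potent inhibition. Before changing the dose, test a catalytically dead fusion. If it stays bright, weaken vhhGFP4 with R35Q, at the arginine just before the conserved framework 2 tryptophan. Compare active, dead and nanobody-only versions again, and retest your compound once only the active fusion is bright. This fix comes from human cells, so those controls must confirm it in yours.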